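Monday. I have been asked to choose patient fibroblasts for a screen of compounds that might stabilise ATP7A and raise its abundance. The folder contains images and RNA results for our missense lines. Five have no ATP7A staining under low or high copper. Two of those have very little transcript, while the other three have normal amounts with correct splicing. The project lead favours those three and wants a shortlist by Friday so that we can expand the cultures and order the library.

The screen needs cells that are actually short of protein, and I cannot tell that from these pictures. Native ATP7A shows up chiefly when it is gathered in the trans-Golgi network. The three favoured lines could contain normal amounts, spread too thinly to see. Given their normal RNA, that is my first guess, though the evidence behind it is limited. I could spend the whole budget trying to stabilise something already stable.

So the shortlist waits for a Western blot. I will load equal amounts of whole-cell lysate from all five, with healthy and ATP7A-deleted controls.

Any line with a normal band goes to trafficking and retrieval work. A reduced band with normal RNA makes a line a screening candidate. I will grow those at 30 °C and 37 °C and compare them on one blot, favouring any that gain protein in the cool. The two with scarce transcript are poor choices because their problem begins before folding.

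I should warn the lead today that we may have no suitable line.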